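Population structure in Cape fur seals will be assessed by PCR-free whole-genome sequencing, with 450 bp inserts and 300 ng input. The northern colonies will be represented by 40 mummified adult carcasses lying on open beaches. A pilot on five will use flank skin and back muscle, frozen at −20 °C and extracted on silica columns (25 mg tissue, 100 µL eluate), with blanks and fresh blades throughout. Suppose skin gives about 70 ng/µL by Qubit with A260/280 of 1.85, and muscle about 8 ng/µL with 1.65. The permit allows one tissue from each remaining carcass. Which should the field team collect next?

The tissue chosen must supply 300 ng of DNA that is mostly seal and long enough for 450 bp inserts. Quantity does not separate the candidates, since skin yields about 7 µg per extraction and muscle about 800 ng. Muscle has less margin for losses, but a larger piece would support several extractions. Its lower A260/280 also carries little weight, because absorbance ratios are unreliable at 8 ng/µL and residual protein can be removed with beads.

The origin of the DNA matters more. Skin from a beach mummy is an exposed surface, complete with fur and follicles, repeatedly dampened by fog and spray and open to colonisation by bacteria and fungi. Their DNA gives the same fluorescence and purity ratio as seal DNA. Blanks and fresh blades address contamination introduced during handling, but cannot reveal organisms already in the sample. The ninefold advantage could therefore reflect microbial growth, and a library that is one tenth seal would need roughly ten times the sequencing. Yet muscle cannot be assumed cleaner, since skin may dry quickly while the interior putrefies.

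Fragment length is similarly unresolved. Sunlight, heat and wetting break DNA, freezing after collection reverses none of that damage, and Qubit readily counts fragments too short for these inserts. Any long molecules might also belong to recent colonisers, so an electrophoresis trace alone could favour the wrong tissue.

There is thus a substantial risk that yield ranks the tissues incorrectly, and the permit makes the choice irreversible for 35 carcasses. Collection should wait for the ten existing extracts to be sized and shallowly sequenced as PCR-free libraries, with reads mapped to a fur seal or close otariid reference. The team should then take whichever tissue consistently gives the greater proportion of uniquely mapped seal sequence at usable insert lengths. Confidence is high that the present measurements cannot identify that tissue, although skin may still prove to be the one.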